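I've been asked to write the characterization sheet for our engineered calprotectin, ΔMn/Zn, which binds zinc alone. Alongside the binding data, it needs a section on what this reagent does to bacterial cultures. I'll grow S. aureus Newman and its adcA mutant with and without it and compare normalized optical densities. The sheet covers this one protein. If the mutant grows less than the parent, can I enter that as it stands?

What will my sentence be about? Trouble comes when this variant's result is passed off as native calprotectin's, because the Newman adcA mutant is impaired by the zinc-only protein while showing no detectable defect with wild-type. My sheet describes the engineered protein itself, and a defect in the metal environment it creates is a real property of that reagent. I don't need a wild-type titration to say so. I'll run the cultures as planned and record the defect as seen, naming ΔMn/Zn, the strain, the dose and the medium.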